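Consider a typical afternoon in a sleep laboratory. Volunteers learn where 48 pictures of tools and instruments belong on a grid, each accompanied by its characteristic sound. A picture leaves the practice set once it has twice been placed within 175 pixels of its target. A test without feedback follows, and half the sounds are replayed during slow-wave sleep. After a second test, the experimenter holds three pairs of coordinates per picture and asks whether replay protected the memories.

The 175-pixel criterion determines how these data should be scored. It allows a volunteer to learn the hammer 100 pixels from its target, and the sound presumably reactivates that version. If an uncued picture with the same offset slips 45 pixels sideways, its error rises by only about 10. Neither subtracting nor covarying baseline error restores the missing movement.

Measure that movement directly as drift = sqrt((x2 − x1)² + (y2 − y1)²), where 1 and 2 denote the two tests. Begin by discarding first-test errors more than two standard deviations above the volunteer's mean and equating the conditions on baseline error. Across all remaining pictures, most volunteers should show less drift than final error. If they do not, retain error as the outcome.

Next, test the volunteers' uncued-minus-cued drift differences against zero, reading positive values as stabilization. Examine guessing with a Gaussian-plus-uniform mixture, centered first on the baseline placement and then on the target.

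Always present accuracy too. Drift describes only stability, and evidence that it detects cueing more readily is preliminary.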